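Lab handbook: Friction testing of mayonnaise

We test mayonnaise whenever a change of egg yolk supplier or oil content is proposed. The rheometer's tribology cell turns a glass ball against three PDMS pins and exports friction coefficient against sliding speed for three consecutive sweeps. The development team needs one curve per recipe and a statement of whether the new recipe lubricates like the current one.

Build the reported Stribeck curve (friction against speed) from the first sweeps of fresh aliquots. Sliding appears to merge oil droplets into a lasting film that lowers friction by an amount that depends on the recipe. Pooling sweeps, or keeping only the later ones, can therefore make different mayonnaises look alike.

1. Load new mayonnaise for every replicate, with no running-in once it is loaded, because any sliding may alter it.
2. Record three ascending sweeps. Keep handling and resting time fixed so that all aliquots start alike.
3. At each speed, average across aliquots separately for each sweep number, since each has its own shear history. Give the standard deviation across aliquots, or across independent batches if available.
4. Report the mean first sweep, which is closest to intact mayonnaise. Plot the other two separately.
5. Inspect each raw first sweep before smoothing or trimming. A local dip may mark coalescence, so points beyond it may describe altered material.
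6. Calculate each aliquot's fall in peak friction from sweep one to three, (μ₁ − μ₃)/μ₁, because no standard size can be assumed. A small fall, unchanged peak width and no dip suggest shear stability.
7. Compare first sweeps at the low-speed peak and at speeds chosen beforehand. Include 2–200 mm/s, the proposed eating range, since a low-speed gap may be imperceptible. Note whether later sweeps reorder the recipes.
8. Repeat with a stable Newtonian oil on fresh pins. Similar drift points to the surfaces, so condition and clean the pins before loading samples.

This reasoning comes mainly from curve shapes in model cheese spreads, so check for coalescence by microscopy before and after sliding. First sweeps have not been shown to predict mouthfeel better. Use later sweeps if you are studying the film itself, or if controls show that only the surfaces change.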